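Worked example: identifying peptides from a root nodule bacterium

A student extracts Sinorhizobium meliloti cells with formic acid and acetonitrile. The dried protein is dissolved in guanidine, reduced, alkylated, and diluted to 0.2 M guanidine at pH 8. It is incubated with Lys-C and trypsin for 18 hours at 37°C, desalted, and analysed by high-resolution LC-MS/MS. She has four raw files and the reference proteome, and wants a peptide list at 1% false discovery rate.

Search settings should reflect how completely the protein was cut. When extracts like these receive only minutes of hot trypsin treatment in guanidine, long, partially cleaved products can predominate. Allowing five missed cleavages instead of two may then more than double the identifications.

This sample, however, spent 18 hours with two proteases under favourable conditions. Most of its peptides will have no more than one uncut site, and the conventional limit of two is appropriate. A higher limit would lengthen the search while adding few real candidates.

The student should therefore select tryptic specificity with two missed cleavages, keep the usual length and charge ranges, and enter the cysteine alkylation as a fixed modification. She then searches target and decoy sequences and filters the peptides to 1% false discovery rate.

If her routine quality report plots the masses of all fragmented precursors, calculated as M = z × (m/z − 1.0073), she can expect the great majority to lie below 3,000 Da. The standard search can be applied to all four files and its results reported.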